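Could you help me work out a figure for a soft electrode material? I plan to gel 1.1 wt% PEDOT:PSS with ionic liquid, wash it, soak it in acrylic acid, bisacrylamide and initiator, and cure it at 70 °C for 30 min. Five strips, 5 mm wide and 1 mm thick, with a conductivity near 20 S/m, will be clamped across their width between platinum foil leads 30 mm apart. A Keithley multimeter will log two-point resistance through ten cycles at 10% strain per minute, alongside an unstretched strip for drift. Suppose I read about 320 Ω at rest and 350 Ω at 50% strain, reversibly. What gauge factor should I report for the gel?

The gauge factor is the fractional resistance change divided by strain, so these readings give (30/320)/0.5, or about 0.19. Whether that describes the gel depends on what else contributes to the reading.

A two-point measurement includes the platinum contacts, and a large fixed contact resistance would dilute the response. The strip alone should contribute 0.030 m divided by the product of 20 S/m and 5 × 10⁻⁶ m², or 300 Ω. That leaves roughly 20 Ω for contacts and leads, and subtracting it only raises the gauge factor to 0.20. To conceal the purely geometric response of an incompressible conductor, a 125% rise at this strain, the gel would have to contribute just 24 Ω. That would require over ten times the stated conductivity. Contact resistance could also vary as the gel thins, but it would have to more than double, reversibly, to explain the whole signal.

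Slippage at the clamps could make the true strain smaller than the applied strain. However, substantial slipping would normally leave slack and a shifting baseline, which fits poorly with ten reversible cycles. The small response is also physically reasonable, since a connected PEDOT network can straighten and align as it stretches, offsetting the change in shape.

The gauge factor to report is about 0.2, specified as a two-point value over 0 to 50% strain at 10% per minute. The gel's resistance is only weakly sensitive to strain, which suits a soft electrode.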